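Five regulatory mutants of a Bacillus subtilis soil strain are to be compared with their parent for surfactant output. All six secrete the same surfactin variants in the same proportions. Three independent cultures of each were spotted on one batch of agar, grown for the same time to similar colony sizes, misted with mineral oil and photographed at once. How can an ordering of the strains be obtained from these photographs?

A halo extends as far as surfactant has accumulated sufficiently to change the oil droplets. Its width therefore depends on the amount released, the potency of the molecules and their mobility over agar.

When strains make chemically different surfactants, mobility can vary, and an active compound that lingers near its colony may be underrated. Such comparisons call for a second assay, in which drops of colony extract spread on Parafilm.

Here every strain secretes the same mixture onto the same medium. Potency and mobility are shared, and growth time and colony size are comparable. The remaining variable is the amount released, so a wider halo indicates greater output and the existing photographs suffice.

Measure from the colony edge to the halo edge in each image. Calculate the mean and spread across the three cultures of each strain, compare each mutant with the parent, and rank the means, treating differences within replicate error as ties. Present the result as an ordering, since twice the width need not mean twice the surfactin.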